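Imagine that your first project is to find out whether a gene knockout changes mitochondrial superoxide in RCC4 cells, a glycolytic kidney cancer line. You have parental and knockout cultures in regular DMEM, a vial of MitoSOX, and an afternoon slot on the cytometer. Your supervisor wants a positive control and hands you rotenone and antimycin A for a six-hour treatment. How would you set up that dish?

In cells like these, the MitoSOX response to hours of respiratory inhibition can depend heavily on whether glucose is present. Leave it in, and the histogram may hardly budge, even with a very high dose. Take it out without adding drugs, and again little happens. Do both, and you can get a large increase. We suspect that glucose supplies the ATP and NADPH that help cells cope, though that remains a hypothesis.

So change the medium. Rinse twice with warm PBS and add glucose-free DMEM that still has its glutamine and cystine, ideally with dialyzed serum. Include 0.5 µM rotenone and 100 µM antimycin A, and see whether 1–10 µM antimycin will suffice. After four to six hours, give 5 µM MitoSOX for half an hour, still without glucose, then wash and run. Gate out dead cells, and stop earlier if starvation is killing them.

Will this hold for your culture? Reports conflict, so use four dishes the first time: drugs or vehicle, with glucose or without. Let those medians decide.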